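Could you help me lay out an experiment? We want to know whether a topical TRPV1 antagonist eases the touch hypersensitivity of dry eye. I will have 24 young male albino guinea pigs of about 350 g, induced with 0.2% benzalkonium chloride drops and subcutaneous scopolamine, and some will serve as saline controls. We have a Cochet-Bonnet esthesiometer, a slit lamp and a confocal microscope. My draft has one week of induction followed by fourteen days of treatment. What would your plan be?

Move your baseline to day 21, and keep inducing right to the end of treatment. Experience at the bench is that these corneas become swollen, sometimes ulcerated and almost insensitive around day 10. Your draft would start the drug just as they head into that state. Without any change in dosing, the swelling and ulcers mostly clear by day 21, and the corneas are hypersensitive from then through day 35. Epithelial damage and low tear production persist.

1. Before the first dose, arrange veterinary monitoring and humane endpoints, because the corneal injury is severe.
2. Give 0.2% benzalkonium chloride in both eyes three times daily, and 0.5 mg of scopolamine hydrobromide subcutaneously four times daily. Run your saline controls in parallel.
3. When blinking fades in the second week, continue as welfare allows. Do not conclude that the nerves are gone for good or that induction has failed. Acute surface injury might explain the numbness, as might nerve damage followed by overexcitable recovery, but neither idea has been tested and your schedule is the same under both.
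4. On day 21, examine the eyes and take masked filament thresholds, avoiding any ulcerated area. Image the nerves for later comparison.
5. Randomize once ulcers have largely healed and the induced animals blink at a longer, softer filament than the saline controls.
6. Give the antagonist or vehicle from day 22 through day 35. This schedule works in practice, although nobody has compared it with other start days or with withdrawing induction.
7. Judge the antagonist against the vehicle-treated model animals on the same days. Sensitivity tends to go on rising, so change from baseline alone could hide a benefit.
8. Repeat the slit-lamp and confocal examinations. Since injury can dull the cornea too, accept reduced sensitivity as relief only if the surface and nerves are no worse.

Rewrite the protocol for 35 days, with the first antagonist dose on day 22.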